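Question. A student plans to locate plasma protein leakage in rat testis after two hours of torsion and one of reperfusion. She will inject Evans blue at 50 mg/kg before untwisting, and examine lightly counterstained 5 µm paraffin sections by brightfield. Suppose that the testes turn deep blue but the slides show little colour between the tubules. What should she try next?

Model answer. The same label is being viewed at two thicknesses, before and after processing. When only the bulk view is positive, the section may simply be unable to display it. Insufficient path length and dye removal are candidate explanations.

Reperfused rat kidney behaves this way: newly arrived blood stays blue in sections, but escaped dye can be invisible at this dose, with or without counterstain. The testis may do likewise, in which case she would wrongly dismiss a real leak.

She should immunostain the same blocks for albumin, treating the dye as a guide to gross leak and returning blood. She can begin at 1:1000 overnight at 4 °C, quench peroxidase before DAB detection, and run no-primary controls on the twisted testes. Normal interstitium contains some albumin, so sham testes must set the baseline. Extravascular staining above that baseline, where adjacent sections lack blue, would confirm the missed leak and provide her map.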